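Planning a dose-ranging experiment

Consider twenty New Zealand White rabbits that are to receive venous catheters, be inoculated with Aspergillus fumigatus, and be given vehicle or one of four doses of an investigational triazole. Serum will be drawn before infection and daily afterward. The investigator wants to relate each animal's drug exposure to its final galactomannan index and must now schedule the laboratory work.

Read every rabbit's baseline index while the animal can still be replaced. Test before catheter surgery against a prespecified cutoff, starting from 0.5, and replace rabbits that remain positive on fresh serum. Retest within a day before inoculation, and allocate only once those results arrive.

Some uninfected rabbits have persistently high values that later mimic treatment failure. A baseline left in the freezer reveals this too late, and subtraction cannot reliably recover the hidden response. Evidence on how often this happens is sparse, so test your first delivery before ordering many reserves.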